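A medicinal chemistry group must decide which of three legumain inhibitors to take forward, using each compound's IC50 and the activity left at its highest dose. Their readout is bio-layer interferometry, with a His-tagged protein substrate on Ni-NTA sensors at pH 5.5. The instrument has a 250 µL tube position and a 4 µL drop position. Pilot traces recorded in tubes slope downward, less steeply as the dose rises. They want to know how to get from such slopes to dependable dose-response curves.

Begin with what lowers the signal. Mass leaves when the enzyme cuts off an untagged fragment, and also when a whole substrate molecule lets go of the nickel. Call the uninhibited cleavage rate v, the fraction of activity remaining f, and the net leaching rate L. The observed rate is fv + L, so simple normalisation gives

apparent activity = (fv + L)/(v + L).

Even complete inhibition leaves a floor of L/(v + L). If L equalled v, a perfect inhibitor would seem to stop at 50%, and the dose giving half the control signal loss would be meaningless.

Now L is release minus recapture. Acid weakens tag binding, and in 250 µL the released protein disperses, costing a few percent of the load each minute. In 4 µL, net loss essentially stops, probably through rebinding. With L near zero, the ratio reduces to f. The measurement therefore belongs in drops.

Use one reaction buffer throughout, shaking at 2200 rpm.

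1. Take a 30-second tube baseline.
2. Saturate the sensor in a drop, starting with 14 µM substrate for 60 seconds.
3. Remove excess protein with a 60-second tube wash, accepting its decline.
4. Wash for 30 seconds in a fresh drop with matched inhibitor solvent. The trace should settle level.
5. Exchange this for 4 µL of enzyme plus inhibitor, keeping loading equal and the enzyme within its proportional range.
6. Calculate r = −Δsignal/Δtime over the linear region, about 2 to 10 seconds.
7. Calculate f = (r − b)/(r₀ − b), where r₀ is the uninhibited rate and b is the drop blank. Fit f against log dose to obtain the IC50.

Using tube drift for b would overcorrect and exaggerate potency. Because evidence for drop stability is thin, verify that buffer and inactive enzyme give nearly flat traces throughout your measurement time. Keep drops under about five minutes, and change the capture chemistry if blanks keep falling.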